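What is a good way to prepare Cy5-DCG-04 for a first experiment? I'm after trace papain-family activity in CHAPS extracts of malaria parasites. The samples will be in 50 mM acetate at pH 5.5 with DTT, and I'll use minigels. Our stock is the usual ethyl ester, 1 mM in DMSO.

Best answer: People tend to ask about pH first, but 5.5 suits these enzymes.

The catch is that you have a cell-permeable precursor and a cell-free assay. Such precursors are meant to be processed once inside, and ground-up material won't necessarily do the processing.

For you, that means the probe may keep its ethyl group instead of exposing the carboxylate that probably helps it recognise proteases. With trace targets, the majority of bands from the ester can be unrelated proteins, making your sample look much richer in proteases than it is.

So don't simply dilute it in DMSO. Hydrolyse it to the free acid, which can cut that background. Give it one hour in 10 mM NaOH and 10% DMSO, at 100 µM probe, and use it promptly because prolonged base can harm it. Add 0.5 µl to 50 µl of extract. Your acetate will absorb the resulting 0.1 mM NaOH. Label for an hour, and trust only bands missing from an E-64-pretreated lane.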